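When does a low reading just mean that something failed to get through? Chemists measuring the sugar in cellulose first soak it in acid. Coarse powders can come up short, probably because their dense interiors admit acid slowly. Milling and a longer soak recover more.

Biologists who separate cells with a fine membrane can overlook fats passing between them, possibly because the parcels are too large for its pores. Transferring unfiltered culture fluid exposes the exchange. Either test can mistake inaccessibility for scarcity.

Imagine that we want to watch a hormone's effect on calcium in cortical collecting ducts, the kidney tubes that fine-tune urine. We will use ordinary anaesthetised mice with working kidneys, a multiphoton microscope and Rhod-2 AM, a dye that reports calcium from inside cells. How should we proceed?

Once more, a substance has to travel through something, and places that it misses will look quiet. Our dye is the acid or the parcel, and kidney tissue is the probable obstruction. Injected under the organ's capsule, it lights up proximal tubules but hardly any ducts, even when dye-export pumps are inhibited. The hormone would seem idle.

The remedy is micropuncture. Through a fine glass needle, infuse dye into or beside a distal tubule, just upstream of the ducts. Start around 10 micromolar, wait half an hour, and confirm that duct cells glow. They can also triple in brightness spontaneously, so watch for equally long before and after the hormone, and compare with mice given only its solvent.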